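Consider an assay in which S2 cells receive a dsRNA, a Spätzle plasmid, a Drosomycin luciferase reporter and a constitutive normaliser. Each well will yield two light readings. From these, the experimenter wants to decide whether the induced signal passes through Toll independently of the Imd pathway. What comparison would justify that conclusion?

Dividing reporter by normaliser corrects for cell number and transfection. Let S(x) be the mean ratio from triplicate Spätzle wells given dsRNA x, and define R(x) = S(x)/S(GFP).

A response through Toll needs MyD88, so S(MyD88) should fall towards the level in matching wells without Spätzle. Independence from Imd predicts R(Imd) ≈ 1.

Predicting R(Relish) ≈ 1 takes an extra premise, that Relish affects the reporter only when Imd signals to it. That premise fails in at least one S2 stock, where R(Relish) is below 1 while R(Imd) stays near 1. Hence a low R(Relish) cannot establish Imd involvement. Nor can its value be borrowed, since laboratories obtain different results. Measure it in your own cells.

An ineffective dsRNA also gives R ≈ 1. Imd and Relish dsRNAs must therefore each suppress an Attacin A reporter stimulated for 4 h with heat-killed E. coli, without Spätzle. Relish qualifies as a negative control only if it passes that test and leaves S unchanged.

Take Imd as the default negative control, and accept the assay when MyD88 silencing blocks induction and effective Imd silencing spares it.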